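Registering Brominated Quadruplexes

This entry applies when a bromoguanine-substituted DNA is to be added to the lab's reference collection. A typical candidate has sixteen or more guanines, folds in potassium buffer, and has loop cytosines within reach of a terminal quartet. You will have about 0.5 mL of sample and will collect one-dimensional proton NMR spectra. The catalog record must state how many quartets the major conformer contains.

Imino area counts only the protons that are visible. In the brominated fold AQU, the four from a cytosine-capped quartet disappear between roughly pH 6.5 and 8, so a neutral spectrum alone can shortchange a record.

1. Begin with a sample folded mainly into one conformer, so that its signals can be integrated separately.
2. Acquire at 25 °C near pH 7. Stop here if assigned iminos already fill every quartet the sequence permits, since none can be missing.
3. Otherwise, acidify in stages to pH 4, acquiring each time. Go the whole way, because the affected signal can still be broad at 6. Never reanneal, which shifts the conformer balance.
4. Inspect the aromatic region. Existing H8 peaks may move or narrow, but an additional set points to refolding and bars using the acidic count.
5. Check any added iminos through assigned H1–H8 NOEs, because acid also uncovers loop and tail protons.
6. Divide the conformer's Hoogsteen imino area by four times its one-proton area, since peaks may overlap. If quartet signal grew with the fold and its proportion intact, register the value at fullest intensity. If nothing changed, register the neutral value.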